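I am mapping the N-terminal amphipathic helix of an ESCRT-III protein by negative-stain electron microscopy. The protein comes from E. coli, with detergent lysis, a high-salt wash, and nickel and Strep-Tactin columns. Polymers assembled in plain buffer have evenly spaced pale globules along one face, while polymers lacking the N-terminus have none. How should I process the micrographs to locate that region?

The usual approach is to subtract mutant averages from wild-type averages, but that difference includes whatever the helix was holding. Membrane-binding proteins can apparently retain E. coli lipid despite detergent, salt and two columns. Lipid on regularly spaced helices would look periodic and would leave with the deletion. This concern rests on septin imaging, so check it chemically for your protein.

Before further processing, extract both preparations and a buffer blank with chloroform and methanol. Run thin-layer chromatography against phosphatidylethanolamine, phosphatidylglycerol, cardiolipin and your detergent. Quantify phosphorus in the washed organic phase, with a lipid spike for recovery and standards for sensitivity, and express it per mole of protein.

If lipid is present, wash the resin-bound protein with CHAPS, dialyze, and confirm that the lipid is gone and polymers still form. Prepare grids with and without added lipid. Globules that disappear and then return are very likely lipid. Favor protein if sensitive assays are negative and the globules have a constant size that the deleted residues can explain.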